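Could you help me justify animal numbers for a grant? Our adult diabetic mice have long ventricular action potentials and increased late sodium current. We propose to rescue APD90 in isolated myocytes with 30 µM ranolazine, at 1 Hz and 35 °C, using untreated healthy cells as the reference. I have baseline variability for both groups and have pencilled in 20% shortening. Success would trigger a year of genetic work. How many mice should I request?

Drugs that inhibit late sodium current can move mouse APD90 in opposite directions. Expect 30 µM ranolazine to prolong it, presumably through other currents, even though IKr is negligible. Your assumed effect probably has the wrong sign, and extra mice cannot repair that.

Build the aim around the more selective eleclazine at 10 µM. Budget for treated healthy cells, which should also shorten, and time-matched vehicle. Shortening alone will not establish a diabetes-specific mechanism.

Evidence is sparse, so start with a pilot. Confirm inhibition at that concentration using one-second steps from −120 to −20 mV, ten seconds apart. Subtract the current left in sodium-free N-methyl-D-glucamine solution, integrate across 350–800 ms, and normalize to capacitance. Then obtain each cell's APD90 change as 100 × (drug − baseline)/baseline, along with APD90 − APD25.

Average the changes within each mouse, and use their variability and the smallest worthwhile effect in your power calculation. Let eleclazine guide the genetic work, since a failed ranolazine rescue could make you abandon a correct hypothesis.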